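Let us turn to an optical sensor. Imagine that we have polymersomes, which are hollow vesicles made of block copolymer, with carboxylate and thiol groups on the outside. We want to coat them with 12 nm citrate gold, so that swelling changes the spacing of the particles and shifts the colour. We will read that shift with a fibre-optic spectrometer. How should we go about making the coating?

Plan to make the surface positive before coating it, and let a small trial tell you whether you must. You may be thinking that sulfur binds gold, so stirring should do. But take DOPC liposomes with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. Citrate gold stays free, because the negative membrane repels it. Make those liposomes positive, and it attaches. Our carboxylates are negative too, so we have good cause to check.

First, stir a little unmodified sample with gold for two hours.

Second, measure dynamic light scattering on the mixture and on each ingredient. Write down the Z-average diameter, since the main peak can grow even when coating fails. You want a Z-average above the bare value, polydispersity of about 0.2 or less, and no free-gold peak. For liposomes, the gain is around 15 to 45 nanometres.

Third, confirm that the plasmon has moved to the red. If everything passes, keep simple mixing.

Fourth, if the gold stays loose, reverse the charge. In liposomes, you include the cationic lipid DOTAP at 25% by mass, then stir 100 microlitres at 3 milligrams per millilitre with 220 microlitres of gold, about 1 millimolar in atoms, for two hours. The product stays positive. Alternatively, add 1 molar HCl to vesicles at 9 milligrams per millilitre until the zeta potential is positive. Add two 50 microlitre portions, three minutes apart, to the same amount of gold, stir for two hours, and dialyze overnight against a litre of 10 millimolar Tris at 6 degrees Celsius. That route is backed largely by scattering data, and the acid clumps gold when no vesicles are present. Neither recipe is guaranteed to transfer to polymers, so repeat your measurements.

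Finally, try thiol-free polymersomes before you say "covalent", because charge alone might hold the coating.

Our sensor can tolerate a positive surface, so we will run the trial first and try DOTAP if it fails.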